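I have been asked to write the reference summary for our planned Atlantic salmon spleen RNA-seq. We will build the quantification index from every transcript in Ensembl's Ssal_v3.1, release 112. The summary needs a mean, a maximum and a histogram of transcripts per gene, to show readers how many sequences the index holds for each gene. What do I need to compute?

I remember that this release lists no more than ten transcripts for any gene. That matters when the count stands in for how many isoforms a gene makes, as in a claim that one gene set is more richly spliced than another. For that purpose I would read ten as "ten or more" and give the fraction of each set reaching it.

This summary, though, describes the contents of the index. A gene with ten entries offers the quantifier exactly ten sequences to assign reads to, whatever else the spleen may transcribe. The annotated number is the very quantity wanted, and an open-ended label would wrongly suggest that the index might hold more.

So the ordinary calculation is right. I will take the transcript-to-gene table for the index, count distinct transcripts for each gene, and compute the mean and maximum over all genes. The histogram will have plain integer bins, ending in "10", and the axis will read "Transcripts per gene in the quantification index".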